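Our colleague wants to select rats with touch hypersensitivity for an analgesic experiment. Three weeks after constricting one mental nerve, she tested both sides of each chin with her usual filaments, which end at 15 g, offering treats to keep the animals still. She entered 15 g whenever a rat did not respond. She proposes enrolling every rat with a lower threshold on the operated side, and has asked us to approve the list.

The list cannot yet identify hypersensitive rats. Thresholds during feeding average about 16–32 g, so her ceiling hides much of the range. Also, the unoperated side's threshold can roughly double after surgery, so her rule could enrol animals whose injured side never changed. She should train rats to rear and eat continuously from her fingers, use filaments reaching 40 g, and enrol on a fall from the injured side's own baseline, judged against shams. Without uncapped baselines, that requires a new cohort. Evidence for the drift is limited, so she should plot both sides separately.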